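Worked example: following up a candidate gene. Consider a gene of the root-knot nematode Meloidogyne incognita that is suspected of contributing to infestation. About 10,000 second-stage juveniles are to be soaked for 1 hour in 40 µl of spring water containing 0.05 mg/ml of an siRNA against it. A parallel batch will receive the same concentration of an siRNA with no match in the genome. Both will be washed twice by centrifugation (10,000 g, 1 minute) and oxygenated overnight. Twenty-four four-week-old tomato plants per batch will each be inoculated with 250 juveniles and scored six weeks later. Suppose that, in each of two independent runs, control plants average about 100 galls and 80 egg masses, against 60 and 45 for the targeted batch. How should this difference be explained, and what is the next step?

The difference is best explained by silencing of a gene that contributes to successful infestation. Galls fell by 40% and egg masses by about 44%, in both runs. The next step is to confirm by quantitative RT-PCR that the transcript falls in soaked juveniles, and to reproduce the effect with a second, non-overlapping siRNA against the same gene.

Could the soak simply have killed or immobilised the juveniles? To create this gap, it would have to harm one batch more than the other. Both received the same siRNA concentration for the same hour, followed by the same centrifugation and overnight recovery, so any general toxicity is already included in the control figures. Controls that produce about 100 galls from 250 juveniles are also clearly infective. General toxicity therefore does not explain the reduction.

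Egg masses per gall are similar, at 0.80 and 0.75. This suggests that fewer juveniles established feeding sites, while those that succeeded went on to produce egg masses about as often as controls.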